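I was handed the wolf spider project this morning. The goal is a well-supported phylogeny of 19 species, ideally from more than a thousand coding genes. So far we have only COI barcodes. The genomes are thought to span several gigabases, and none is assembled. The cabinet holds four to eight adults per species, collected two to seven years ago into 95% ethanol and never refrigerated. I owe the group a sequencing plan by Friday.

What I need is coding sequence, and RNA is the most direct source. My instinct says these vials have none left, but that could cost me thousands of genes. Dehydration probably slows the breakdown, and broken transcripts still assemble if the pieces overlap. Recollecting would take seasons, capture would give only baited loci, and shotgun reads would be mostly noncoding. I'll try RNA first, on four animals including a seven-year-old sample.

1. I'll set aside vouchers, since extraction destroys the animal. Each pilot spider gets blotted on filter paper and ground whole in a tube over liquid nitrogen.
2. I'll extract with 900 µl of TRIzol and 8 µl of glycogen carrier, scaling up for big females.
3. I'll pick the best extracts from their entire Bioanalyzer Pico traces. The natural 28S break in many arthropods makes integrity scores unreliable.
4. I'll synthesize and amplify cDNA with a low-input protocol and build Nextera XT libraries.
5. After a two-sided bead selection for 500–700 bp, I'll order 250 bp paired ends, allowing roughly a sixteenth of a HiSeq 2500 rapid lane, or its equivalent, per library.
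6. I'll assemble in Trinity, collapse with CD-HIT at 90% identity, predict coding regions from the longest transcripts, and discard prey and microbial sequences.
7. I'll run HaMStR against curated arachnid OrthoDB groups at an E-value below 1e-20 and cross-check with OMA. Alignments need at least 200 amino acids and at most 50% missing data.

Before scaling up, I'll separate complete from fragmented BUSCOs, look for 3′ bias, and subsample reads to see whether more depth would help.

On Friday I'll propose a few thousand shared genes and BUSCO recovery nearing 90% as provisional targets. That percentage may include fragments and assumes good extracts. I don't know how often extraction fails, so I'll reserve spares. Only species that keep failing move to DNA or fresh collection.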